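A hasty reader, seeing a yeast deletion strain from a library survive a night of drug stress, would conclude that the missing gene is unnecessary for survival. Yet a freshly made equivalent can die under the same treatment. The library copy has probably collected compensating mutations over many rounds of growth.

The general point is that growth rewards whichever cells get around a handicap. The healthiest material may therefore be the least like what you meant to make.

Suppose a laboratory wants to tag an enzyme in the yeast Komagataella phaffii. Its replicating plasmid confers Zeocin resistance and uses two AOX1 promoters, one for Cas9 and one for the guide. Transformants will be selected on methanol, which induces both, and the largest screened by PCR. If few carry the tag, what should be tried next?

The handicap here is making a nuclease and mending cut DNA. The counterpart of a compensating mutation would be recombination between the matching promoters, discarding part of the editor but keeping resistance. Such cells would form handsome, untagged colonies, and a good guide might be abandoned. Starting afresh, which helps with the library strain, would not suffice, because escape could happen on every new plate.

Baker's yeast suggests a better move. There, plasmids with two GAL1 promoters tend to produce large colonies with little editing, probably through such recombination, so small colonies are preferred even for harmless edits. Whether AOX1 behaves alike needs testing. Spread the cells thinly, wait for the slow growers, and screen eight to twelve against several large colonies, with primers outside the donor arms. If tags are commoner among the small ones, sequence those positives and pick small thereafter.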